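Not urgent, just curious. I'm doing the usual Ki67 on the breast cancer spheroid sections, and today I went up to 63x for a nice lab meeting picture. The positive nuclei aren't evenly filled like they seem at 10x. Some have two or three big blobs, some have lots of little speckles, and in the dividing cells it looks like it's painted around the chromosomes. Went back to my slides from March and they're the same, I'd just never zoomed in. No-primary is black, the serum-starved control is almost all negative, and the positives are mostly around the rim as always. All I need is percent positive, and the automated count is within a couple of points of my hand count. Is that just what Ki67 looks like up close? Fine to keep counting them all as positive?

Yes, that's just what Ki67 looks like up close, and it's fine to count them all as positive.

Its distribution changes through the cell cycle. The big blobs are nucleoli, which Ki67 surrounds for much of interphase, and the little speckles are typical of early G1, while nucleoli are reassembling. In mitosis it coats the chromosomes and helps keep them from clumping, so "painted around" is exactly right.

Your controls, the rim distribution and the agreement with your hand count all say the assay is working, so keep the same settings. A field with all three patterns would make a lovely lab meeting picture.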